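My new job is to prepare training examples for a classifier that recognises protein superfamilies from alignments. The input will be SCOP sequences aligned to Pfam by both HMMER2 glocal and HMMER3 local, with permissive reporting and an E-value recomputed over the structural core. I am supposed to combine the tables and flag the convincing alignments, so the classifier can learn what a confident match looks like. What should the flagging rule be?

My instinct is to flag everything under 0.1, but that would give "confident" two meanings. After core rescoring, HMMER3's mistakes look stronger than HMMER2's, enough that letting through an equal proportion takes a threshold two to three orders of magnitude lower. The classifier would inherit that inconsistency along with plenty of bad examples.

So I need one threshold per program, and a common target. I'll aim to let through no more than a tenth of each program's reported wrong hits. That leaves about three times as many from HMMER2, which I can accept because I want equal rejection rates.

SCOP already gives me the answers for a calibration set of a few hundred queries. I'll list every model for each superfamily and count matches outside that list as mistakes, reading through the best-scoring ones so that I don't penalise unrecognised homologs. Starting around 1e-6 for HMMER3 and 3.5e-4 for HMMER2, I'll track the proportion of mistakes retained, mistakes per query and good matches dropped. Once each threshold meets my target, I'll flag the tables separately and then join them.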